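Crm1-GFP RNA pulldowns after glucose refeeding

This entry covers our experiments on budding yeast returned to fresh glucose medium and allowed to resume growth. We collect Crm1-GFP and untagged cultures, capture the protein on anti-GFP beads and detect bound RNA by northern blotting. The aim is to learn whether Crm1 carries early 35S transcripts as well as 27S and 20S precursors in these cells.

1. Prepare the dedicated binding buffer: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors. Our Tris/acetate/magnesium/Triton stock works for assembly factors but can cost Crm1 every pre-rRNA signal. Substitute nothing, because the critical ingredient is unidentified.
2. Chill cultures for five minutes with 0.1 mg/ml cycloheximide to arrest translation. Disrupt them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
3. Add 500 µl of binding buffer with RNase inhibitor to 250 µl of cleared extract (15 A260 units), with NP-40 at 0.2% final. Recovery needs no added Ran.
4. Capture on 25 µl of beads for two hours at 4°C. Remove unbound material with four washes in binding buffer containing 0.2% NP-40.
5. Verify bait on one fifth, and isolate RNA from the rest.
6. Require 27S and 20S enrichment before scoring 35S, since they mark known cargoes. Validation is limited, so troubleshoot by running one extract in both buffers.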